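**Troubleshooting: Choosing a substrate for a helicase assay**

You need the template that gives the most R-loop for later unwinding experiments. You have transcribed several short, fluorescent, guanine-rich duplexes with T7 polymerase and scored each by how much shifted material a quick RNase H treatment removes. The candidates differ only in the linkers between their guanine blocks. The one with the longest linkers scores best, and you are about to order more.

Ordering now could mean discarding your best substrate. Short linkers favour stable G-quadruplexes in the displaced strand, and the resulting R-loops can partly withstand gentle digestion. Your score omits whatever survives, so single-base linkers are likely to be penalised most.

**Rescore the candidates.** In each untreated lane, add the faster and slower R-loop bands, divide by total DNA fluorescence, and multiply by 100. Compare equal transcription times and list both species. Excite the dye directly, and quench without heat in about 10 mM EDTA and 0.08% SDS to release polymerase.

**Verify what you counted.** Substituting 1 mM ITP plus 4 mM GMP for GTP should eliminate both bands, whereas 7-deaza-GTP plus GMP should eliminate only the slower. Both should lie well above untranscribed DNA folded into quadruplex by slow cooling in 100 mM KCl and 40% PEG-200. If these tests conflict, look for labelled RNA in the survivor.

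**Test your enzyme.** Reports of resistance are mixed, so sample digestions over time at 25 and 37 °C alongside that folded marker.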